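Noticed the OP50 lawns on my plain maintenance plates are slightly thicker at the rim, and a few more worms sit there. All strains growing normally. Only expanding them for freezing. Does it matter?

No, that's completely normal. OP50 tends to grow thicker at the edge of the lawn, where cells collect as the drop dries and have more nutrients available, and worms like to sit in the thicker food. Carry on with the plates you have.

What matters for freezing is the stage. Use plates that have only just run out of food and are full of L1s and L2s, since those survive best. Wash two or three 6 cm plates per strain into S buffer or M9, mix with an equal volume of freezing solution containing 30% glycerol, and cool the vials slowly in a polystyrene box at -80°C.

Thaw one vial of each strain after about a week, and keep the plates going until you've seen the survivors reproduce.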